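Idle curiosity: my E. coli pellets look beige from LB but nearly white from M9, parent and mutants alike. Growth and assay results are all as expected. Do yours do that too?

That's normal for E. coli, which commonly gives beige or tan pellets from LB and off-white ones from M9. A couple of ordinary things contribute:

- LB contains yellow-brown compounds from yeast extract and tryptone, which darken further on autoclaving. Some cling to the cells and some sit in the liquid trapped between them, whereas M9 is essentially colourless.
- The cells themselves differ a little between media. Cytochromes, other iron-containing proteins and flavins all add colour, and their levels depend on carbon source, aeration and iron supply. Standard M9 has no added iron, which can make cells paler.

Since parent and mutants look alike and your growth and assays are as expected, there's nothing to fix. If you're curious, resuspend a spare LB pellet in PBS and spin it down again beside an M9 pellet of similar size. Whatever colour washes away came from the broth, though some tan will probably remain.

That same wash is handy if you ever measure GFP or similar fluorescence in these cells, because carried-over LB adds background.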